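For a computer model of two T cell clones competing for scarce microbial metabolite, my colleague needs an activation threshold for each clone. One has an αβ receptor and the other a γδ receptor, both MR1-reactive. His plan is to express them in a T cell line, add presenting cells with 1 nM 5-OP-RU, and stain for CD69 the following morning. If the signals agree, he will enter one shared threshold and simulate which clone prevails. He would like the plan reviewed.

The shared threshold would be unsupported. In a transduced line, MR1-reactive receptors can give equal overnight CD69 at one dose despite differing about tenfold in early sensitivity. His model could then erase the very advantage that matters when ligand is scarce. He should titrate 5-OP-RU from 0.0001 to 1 nM and read CD69 at about 4 hours. Parallel 4-hour anti-CD3 wells exclude a general signalling defect if the lines respond similarly. He should then find the doses giving equal mean fluorescence and use their ratio to set the clones' relative thresholds.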